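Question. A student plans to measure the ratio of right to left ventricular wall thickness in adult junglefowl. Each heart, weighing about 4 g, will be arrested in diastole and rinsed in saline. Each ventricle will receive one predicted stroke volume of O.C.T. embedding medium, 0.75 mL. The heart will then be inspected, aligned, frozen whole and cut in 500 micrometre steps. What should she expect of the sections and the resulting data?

Model answer. The specimen is filled and inspected in one physical state, but measured in another. When a largely aqueous material solidifies, it takes up more space. If the surrounding wall is becoming inextensible at the same time, it can fail at its weakest point under a volume that it previously tolerated.

The aqueous material here is O.C.T., and the weak point is the thin right free wall. She should expect that some hearts may pass inspection and yet show a split there, with medium outside the cavity. Expansion is the probable cause, although this has not been established, and no rupture rate can be given. Each torn heart must be excluded, and yields no ratio however good its left wall looks.

One stroke volume sounds cautious, because the living ventricle holds more, but it is twice the working fill for freezing. An end-diastolic volume would be about three times that fill. These proportions come from experience and cannot be calculated from the expansion of ice. She should estimate stroke volume as 0.175 × M^1.05 mL, where M is heart mass in grams, and halve it. After confirming on a few spares that this leaves clear cavities and continuous walls, she should inject about 0.38 mL per ventricle.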